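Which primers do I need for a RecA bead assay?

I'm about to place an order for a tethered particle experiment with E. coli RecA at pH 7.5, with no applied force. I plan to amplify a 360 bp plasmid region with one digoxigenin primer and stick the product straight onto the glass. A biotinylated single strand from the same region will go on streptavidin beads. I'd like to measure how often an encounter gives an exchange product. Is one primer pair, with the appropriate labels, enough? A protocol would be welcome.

Order an inner pair as well. Your PCR product would be a short blunt target. Those give about a third as many stable tethers as targets with single-stranded tails at pH 6.5, and going by bench experience, almost none at 7.5. Build a target with two tails as follows.

1. For the 360-nucleotide anchor strand, order a 5′-digoxigenin forward primer and a 5′-phosphorylated reverse primer. For its complement, the invading strand, order the same pair with phosphate on the forward primer and 5′-biotin on the reverse.
2. Set the inner pair 40 nucleotides in from each end, and phosphorylate its forward primer. This gives a 280-nucleotide outgoing strand that leaves both ends of the anchor exposed.
3. Run the three PCRs. Remove the phosphorylated strands by digesting 10 µg of each product with 50 U lambda exonuclease in 100 µL for 3–4 hours at 37°C.
4. Gel-purify the strands, anneal the anchor to the outgoing strand, and gel-purify again. Apply the target below 1 nM to a BSA-blocked anti-digoxigenin surface.
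5. Preform filaments for 30 minutes at 37°C in pH 7.5 Tris with 2 µM RecA, 0.5–1 nM invading strand, 300 pM streptavidin beads (200 nm), 10 mM magnesium acetate, 2 mM ATP and an ATP regeneration system.
6. Add them to the chamber, record for 15 minutes, and wash without RecA or nucleotide. Divide the wash-resistant tethers by all encounters lasting over 200 ms. Expect roughly 10–20%.
7. Run a chamber without RecA too. Background should be about 1–3%, and if it is high, repurify the target.
8. Compare each survivor's Brownian motion with a full-duplex standard, made by annealing the anchor and invading strands. About two thirds should match. Count only those as products, and divide by the encounters to get the frequency you want.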